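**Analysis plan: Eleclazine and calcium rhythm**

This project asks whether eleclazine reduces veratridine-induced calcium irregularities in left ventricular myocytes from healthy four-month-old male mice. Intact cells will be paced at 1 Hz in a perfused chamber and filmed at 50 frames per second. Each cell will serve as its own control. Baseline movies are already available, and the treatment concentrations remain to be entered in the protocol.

We will set the veratridine concentration by counting unpaced transients over the closing 50 seconds of a three-minute exposure. Titration will begin at 20 nmol/L, where we expect a response, although that lightly documented value needs local confirmation. Absent events will prompt small increases, and developing hypercontracture will prompt reductions. We will adopt a concentration giving persistent events with survival through every treatment.

Micromolar values from clamp experiments will not be used. They overlook cumulative sodium and calcium loading during pacing and risk permanent damage that eleclazine could not reverse.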